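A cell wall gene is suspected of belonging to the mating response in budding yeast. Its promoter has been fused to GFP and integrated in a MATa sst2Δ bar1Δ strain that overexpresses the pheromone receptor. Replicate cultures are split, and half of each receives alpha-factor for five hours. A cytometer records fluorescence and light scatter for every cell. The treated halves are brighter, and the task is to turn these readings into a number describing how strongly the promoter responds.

Each cell's reading is the sum of its autofluorescence and the light from its GFP. The amount of GFP depends on the promoter and on the cell's general tendency to accumulate protein. We can therefore write the measured signal as M = A + P × G, where A is background, P is the promoter-specific contribution, and G is the general one.

Subtracting A, measured in reporter-free cells given the same treatment, leaves F = P × G. The raw treated-to-untreated ratio is then

R = S × B,

where S is the fold change in P and B is the fold change in G.

Reading R as induction assumes that B equals one. In a strain this sensitive, B can be about three or four, enough to make an unregulated promoter look induced or a repressed one look steady. B also increases with dose, requires Ste12, and survives deletion of FAR1, so those tests cannot isolate S. Its mechanism is unsettled, but it can be estimated and removed.

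1. Record side scatter (SSC), a proxy for size and shape, with gates that include shmoos.
2. Calculate N = F/SSC on a linear scale. If SSC scales with G, then G cancels, and N(treated)/N(untreated) estimates S.
3. Test that assumption with PGK1 and TDH3 promoters driving GFP at the same locus in the same background, treated in parallel. Their normalized ratios should be near one. Otherwise, scatter has not captured G adequately.
4. Since S is taken as one for these controls, their raw ratios estimate B at that dose and time. Calculate R/B as a second estimate of S. For independent errors, its relative error is approximately the square root of the summed squared relative errors of R and B.

Report R beside the corrected values. An S near one means no detectable specific regulation, while a clear departure in either direction should be confirmed by measuring mRNA.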